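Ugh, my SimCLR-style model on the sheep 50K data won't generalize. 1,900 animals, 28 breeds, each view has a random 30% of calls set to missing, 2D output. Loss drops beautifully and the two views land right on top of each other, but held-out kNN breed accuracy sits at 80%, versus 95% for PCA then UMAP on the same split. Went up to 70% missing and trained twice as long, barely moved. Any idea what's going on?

My best bet is masking alone, which can generalize poorly however heavy it is, perhaps because the remaining correct calls fingerprint each animal. Make allele flipping the main augmentation: per view, draw a rate uniformly from 0 to 99%, unrealistic as that sounds, and change that fraction of calls (0 or 2 to 1, 1 to either homozygote equally). Then mask as a supplement. The gain is uncertain in sheep, so compare training and held-out kNN accuracy, masked and unmasked, over several seeds.

If training accuracy stays much higher, draw positives from each animal's ten nearest training neighbors in PCA space.

If both are poor, suspect the output, because cosine loss in 2D squeezes 28 breeds onto a circle. Use a Euclidean Cauchy similarity, as in t-SimCNE, or a normalized 3D output.

If masked inputs score better, vary training masking from 0 to 50% and one-hot encode calls with missing as its own category.

Failing that, train with a 128-dimensional projection head and run UMAP on the layer before it, or keep PCA and UMAP.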